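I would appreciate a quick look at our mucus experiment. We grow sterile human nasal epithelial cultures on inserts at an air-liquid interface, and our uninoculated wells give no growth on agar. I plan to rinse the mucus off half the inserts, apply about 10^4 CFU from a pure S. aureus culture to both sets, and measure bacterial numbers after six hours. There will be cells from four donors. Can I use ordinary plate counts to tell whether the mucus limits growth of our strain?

Yes, ordinary counts will answer that. The occasion for doubting a colony's identity is when S. aureus has some other way into the sample. Purchased mice given a small nasal dose, for instance, can yield a different strain of the same multilocus sequence type while the inoculum goes undetected, probably because they were already carriers. That work calls for screening on arrival and spa typing afterward.

Your epithelium starts sterile, your culture is pure and your uninoculated wells grow nothing. The bacteria you apply are the only source of colonies, so typing would tell you what you already know.

Plate the inoculum to establish the actual dose. At six hours, collect the surface wash and cell lysate from each insert, pool them, disperse clumps and plate serial dilutions. Process the uninoculated wells alongside as usual. Calculate CFU per insert as colonies multiplied by the dilution factor and by total sample volume divided by plated volume. Average the log counts for each condition within each donor, compare rinsed with unrinsed inserts as donor pairs, and attribute the counts to your strain.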